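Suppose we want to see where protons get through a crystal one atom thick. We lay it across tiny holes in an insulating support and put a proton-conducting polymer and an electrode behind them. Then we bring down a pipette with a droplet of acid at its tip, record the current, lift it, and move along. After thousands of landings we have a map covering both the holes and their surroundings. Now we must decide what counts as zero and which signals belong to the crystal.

Most of you would take everything over the solid support as zero. Where the crystal lies flat, that works. But picture a rug with a ruck in it, and the tunnel underneath. If a wrinkle's tunnel reaches a hole, a proton can cross the crystal micrometres from that hole and still arrive at the polymer. Average that signal into your zero and the background is too high. Throw it out as a leak and you have lost real transport.

So, after the polymer is applied, map height and adhesion by atomic force microscopy. Go wide, because the hole supplying a wrinkle may be one you never scanned. Put the current map on top and follow each active line along its ridge. Does it reach a hole? That supports transport through the channel. Is there no connection? Then look for leaks or damage. Take your zero from flat supported crystal, away from both ridges and rims.

We think water fills these tunnels, but that is an inference. Observations are few, confined to monolayer boron nitride, and give no reliable range, so check each sample.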